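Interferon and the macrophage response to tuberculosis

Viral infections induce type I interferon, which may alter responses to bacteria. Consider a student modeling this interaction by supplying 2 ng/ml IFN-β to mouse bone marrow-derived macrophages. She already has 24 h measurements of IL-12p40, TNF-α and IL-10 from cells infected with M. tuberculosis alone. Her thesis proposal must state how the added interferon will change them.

Her hypothesis must specify when the interferon arrives. Near infection, it reduces IL-12p40 and TNF-α. Given 8–12 h earlier, it increases them, especially IL-12p40. The familiar argument that interferon induces IL-10, which inhibits IL-12, misses this change because IL-10 rises under either schedule.

The appropriate design staggers treatment at 12, 8, 4, 2 and 0 h before a shared infection, with uniform washing and harvest. Each concentration is divided by its matched untreated, infected value. Reversal means that this quotient lies below one for simultaneous treatment and above one for early treatment within the same experiment. Independent repeats are essential, as the evidence for reversal remains modest. The contribution of IL-10 is judged by comparing quotients with and without its signaling, since absolute baselines differ.

Deleting the type I IFN receptor requires a third hypothesis. In the absence of added IFN-γ, it lowers all three cytokines while increasing IL-1β. None of these p40 measurements establishes bioactive IL-12p70 production or the outcome of coinfection in an animal.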